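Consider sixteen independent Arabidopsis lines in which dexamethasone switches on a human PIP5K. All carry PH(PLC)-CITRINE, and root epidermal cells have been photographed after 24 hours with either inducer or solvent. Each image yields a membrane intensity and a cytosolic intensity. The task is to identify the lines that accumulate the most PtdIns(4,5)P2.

In a simple binding model, bound/free sensor = accessible lipid/Kd. Accessible lipid need not follow total lipid. Competition or rapid turnover might explain why, but either way, root PH(PLC) can remain cytosolic despite massive accumulation.

Radiolabeling bypasses sensor binding. Therefore, label every line and the parent with ³²P, separate the lipids, and calculate F = PtdInsP2/total labeled phospholipid. Keep lines with parent-like mock levels where F(induced)/F(mock) reproducibly exceeds the parent's value and PtdInsP2/PtdInsP rises likewise.

Each product molecule consumes one PtdIns4P, so loss of membrane PH(FAPP1) provides supporting evidence.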